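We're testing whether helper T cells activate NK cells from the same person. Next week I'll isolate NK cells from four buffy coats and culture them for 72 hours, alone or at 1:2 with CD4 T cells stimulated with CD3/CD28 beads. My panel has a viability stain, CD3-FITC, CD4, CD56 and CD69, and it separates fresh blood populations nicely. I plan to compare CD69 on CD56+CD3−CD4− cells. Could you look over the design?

Your NK cells will spend three days touching activated T cells, yet you define them by lacking T cell markers. Up to roughly 40% can pick up CD3, and many become CD4-dim. Your gate would lose them specifically from mixed wells, probably understating CD69 induction because contact also activates them. CD56 alone won't solve this, since some T cells express it.

Mark them before mixing instead. Check purity, incubate with 5 µM CFSE for 10–15 minutes at room temperature, quench and wash thoroughly. Move CD3 off FITC. Seed both conditions from this batch, alongside unlabelled NK and T-only controls.

Harvest with EDTA and pipetting, then score CD69 on all live, single, CFSE-positive cells. Confirm CD56, and leave CD3-positive and CD4-dim events in. Suspect conjugates if events are as bright as T cells and have increased pulse width.

The effect on CD69 is inferred rather than established, so report for each donor how many labelled cells your original gate drops and how the result changes.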